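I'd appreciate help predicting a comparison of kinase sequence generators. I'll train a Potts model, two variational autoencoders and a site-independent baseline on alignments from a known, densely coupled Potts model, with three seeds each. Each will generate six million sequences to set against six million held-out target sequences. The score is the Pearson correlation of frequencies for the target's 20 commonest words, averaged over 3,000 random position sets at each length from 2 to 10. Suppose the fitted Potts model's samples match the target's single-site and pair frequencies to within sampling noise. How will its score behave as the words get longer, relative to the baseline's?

A Potts model is the unique maximum-entropy distribution for its single-site and pair frequencies. Your target is itself a Potts model, so a fit that matches those frequencies recovers essentially the same distribution, including the longer-word statistics that arise from chains of pair couplings.

Three thousand position sets cover a tiny share of the possibilities, which would matter if rare, specific higher-order interactions were hiding among the rest. This target contains none, and its dense couplings spread correlations widely enough for random sets to represent them well.

The baseline multiplies single-site frequencies, so it ignores more dependencies as words lengthen, since a set contains one pair at length 2 and 45 at length 10. Longer words are also rarer, but even a frequency of one in ten thousand gives about 600 counts in your samples, with roughly 4% counting error.

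The fitted Potts score should therefore stay close to 1, dipping only slightly at the longest lengths, while the baseline's falls steadily, widening the gap from length 2 to 10.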